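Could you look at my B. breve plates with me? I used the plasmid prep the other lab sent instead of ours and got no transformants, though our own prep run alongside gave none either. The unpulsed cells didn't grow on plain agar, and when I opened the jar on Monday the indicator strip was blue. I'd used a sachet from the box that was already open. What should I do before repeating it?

Fix the jar first. A blue strip means oxygen was present, and since even unpulsed cells failed on plain agar, this run tells you nothing about either plasmid prep.

The sachet is the main suspect if its foil was opened or damaged, although individually sealed ones normally survive in an open box. Otherwise, suspect a leaking lid or too few sachets for the jar's volume.

- Clean and inspect the seal, replacing it if it is cracked or flattened.
- Take an in-date sachet from a new box, rated for your jar, and close the lid within a minute of opening the foil. It should warm up.
- Do a trial with a new strip and B. breve streaked on MRS with 0.05% cysteine. The strip should turn white within several hours, with colonies in two to three days at 37 °C.

If the strip stays blue, borrow another jar or a chamber. If it turns white but nothing grows, try fresh plates and a fresh culture from the freezer.

Once the trial grows, repeat with new competent cells, both preps and the same control, using pre-reduced plates. Place the strip where you can read it through the wall, and check it before going home so you can still rescue the run.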